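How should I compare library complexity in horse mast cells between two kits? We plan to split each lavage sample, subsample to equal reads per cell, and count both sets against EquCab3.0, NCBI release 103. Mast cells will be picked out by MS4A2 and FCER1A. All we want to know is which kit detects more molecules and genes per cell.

Best answer: Unequal depth is the usual objection, and your subsampling deals with it.

You are also working from an imperfect annotation, where counts can be filed under the wrong name. In yours, tryptase appears to be labelled RET, so a major mast cell marker can seem absent until someone checks the protein behind that surprising symbol.

That misleads only when a conclusion depends on what the row is called. Your cells are selected with other markers, and a row adds the same amount to their totals under any name. Go ahead with the standard comparison: take median `nCount_RNA` and `nFeature_RNA` for the mast cells in each library, and compare kits as pairs within each sample.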